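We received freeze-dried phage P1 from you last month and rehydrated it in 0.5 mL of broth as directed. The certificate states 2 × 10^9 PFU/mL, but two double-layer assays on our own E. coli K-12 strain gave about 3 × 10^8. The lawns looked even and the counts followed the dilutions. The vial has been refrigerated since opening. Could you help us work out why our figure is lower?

The most likely explanation is a difference in host strain or assay conditions. Even lawns and proportional counts suggest your technique is sound, and a sevenfold gap can arise from plating efficiency alone.

Please check calcium first, because P1 needs it to adsorb. Include 5 mM CaCl2 in the cell suspension and both agar layers, and avoid citrate or EDTA. Mix 100 µL of phage with 100 µL of fresh late-log cells, allow 20 minutes at 37 °C, then pour in 0.3% top agar and let it set level for 30 minutes. P1 plaques are small, and softer agar on fresh plates makes them easier to count. Overlays of 0.5 to 0.75% can lower counts severalfold, and agarose can also reduce them. The effect may differ for P1, so plate your usual overlay alongside.

Next, consider your strain. Some K-12 derivatives plate P1 poorly, including recA mutants, and restriction can lower counts if the phage was grown on a host with different DNA modification. The quickest test is to plate one dilution series on both your strain and the host listed on the certificate, using the conditions above. Recovery on both points to assay conditions, while recovery only on the listed host points to your strain.

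If both remain low, loss during shipping or storage is possible. Please send us the lot number, strain name and counts so we can investigate and discuss a replacement. Meanwhile, keep the vial at 4 °C in the dark. Your measured titer is ample for growing a fresh stock, which is worth doing soon.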